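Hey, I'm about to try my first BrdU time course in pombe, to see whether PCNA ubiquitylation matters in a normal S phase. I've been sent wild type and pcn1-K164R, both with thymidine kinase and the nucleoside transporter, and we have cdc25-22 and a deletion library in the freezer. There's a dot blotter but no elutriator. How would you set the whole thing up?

Make your library's rhp18 (Rad18 ligase) deletion the main mutant, since K164R can slow replication independently of ubiquitylation, probably by impairing PCNA itself. Evidence is mixed, so check by comparing wild type, both singles and the double. Credit ubiquitylation only with shared defects that are no worse in the double.

I'd cross cdc25-22 into all four and use block and release, since hydroxyurea itself induces PCNA ubiquitylation. Check that both labelling cassettes come through.

Grow in EMM at 25°C to OD 0.2, shift to 36°C for 3.5 hours, then cool quickly to 25°C. Add BrdU at release, piloting 0.5 to 10 µM because high doses perturb replication. Sample into cold azide every 10 minutes for 150 minutes, scoring septation to align the strains. Compare entry and progression separately.

Spot equal amounts of denatured DNA (about 200 ng, plus dilutions) alongside an unlabelled control, and probe with anti-BrdU. Do three runs.

The deletion may look nearly normal, so save DNA for BrdU-IP to test whether late regions lag. Short pulses in your existing asynchronous strains will get the blot working while you cross.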